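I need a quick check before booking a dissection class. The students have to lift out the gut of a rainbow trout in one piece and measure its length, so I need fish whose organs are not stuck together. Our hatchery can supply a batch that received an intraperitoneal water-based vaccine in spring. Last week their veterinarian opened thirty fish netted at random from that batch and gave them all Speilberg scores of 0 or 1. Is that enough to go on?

Yes, it is. Those scores would fall short if you were judging the vaccine's overall safety, because trout can have pigment, abdominal fluid or microscopic fibrin without adhesions, and the scale registers pigment only in its top two grades. Your requirement is that the organs come apart, and adhesions are exactly what the veterinarian graded.

I would proceed as you intended.

1. Read the scores at face value. Grade 0 means no visible adhesions, and grade 1 means very slight ones that separate easily.

2. Order from the batch that was sampled, and put its number on the order so that another is not substituted.

3. Add a few spares. When none of n randomly chosen fish has a problem, the approximate upper 95% confidence limit for its frequency is 3/n. Here that is about one in ten, which is a reasonable allowance.

4. Show the students how to release any fine strands with a blunt probe.

You can book the class without asking for further examinations.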